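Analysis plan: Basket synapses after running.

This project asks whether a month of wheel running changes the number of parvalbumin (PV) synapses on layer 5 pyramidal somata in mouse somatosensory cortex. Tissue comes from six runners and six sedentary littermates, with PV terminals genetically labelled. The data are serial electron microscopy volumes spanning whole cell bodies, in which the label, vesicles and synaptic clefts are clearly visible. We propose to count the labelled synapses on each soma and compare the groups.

The count will proceed as proposed. Somatic PV synapses are undercounted when a fluorescence analysis demands gephyrin at each one, since perhaps a fifth to a third lack a detectable amount. That estimate is tentative and varies between labs, so anyone relying on gephyrin should check it against ultrastructure. Here the synapses are identified directly by ultrastructure, and gephyrin has no influence on which are included. No receptor staining or correction is needed.

Annotators blind to group will follow every labelled bouton touching a soma through consecutive sections. They will record a synapse where clustered vesicles face a cleft and a symmetric membrane specialisation on that cell. Boutons that touch without forming a junction will be excluded. A second annotator will recount a subset to assess agreement.

We will report synapses per soma and per square micrometre of somatic surface. Cell values will be averaged within each mouse, and runners will be compared with controls using the animal as the unit. The difference and its confidence interval will be interpreted as a difference in synapse number.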